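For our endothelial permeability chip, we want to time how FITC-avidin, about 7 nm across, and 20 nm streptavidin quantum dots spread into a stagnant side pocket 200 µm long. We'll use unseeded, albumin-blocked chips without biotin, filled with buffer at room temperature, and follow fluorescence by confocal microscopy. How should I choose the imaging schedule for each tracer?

The natural approach is to scale the timing by size, which requires both tracers to move by the same process along the same path. Across endothelium that can fail, because coated dots appear to take a shortcut through the cells and can overtake smaller proteins confined to the junctions. Such a shortcut needs cells, however, and your chips are unseeded. Both tracers will simply diffuse through buffer.

Go ahead with the Stokes–Einstein relation, in which the diffusion coefficient varies inversely with diameter. It gives about 60 µm²/s for avidin and 20 µm²/s for the dots. Dividing the squared length by twice the coefficient gives characteristic times of roughly six and seventeen minutes. Image avidin every thirty seconds for twenty minutes, and the dots every ninety seconds for an hour.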